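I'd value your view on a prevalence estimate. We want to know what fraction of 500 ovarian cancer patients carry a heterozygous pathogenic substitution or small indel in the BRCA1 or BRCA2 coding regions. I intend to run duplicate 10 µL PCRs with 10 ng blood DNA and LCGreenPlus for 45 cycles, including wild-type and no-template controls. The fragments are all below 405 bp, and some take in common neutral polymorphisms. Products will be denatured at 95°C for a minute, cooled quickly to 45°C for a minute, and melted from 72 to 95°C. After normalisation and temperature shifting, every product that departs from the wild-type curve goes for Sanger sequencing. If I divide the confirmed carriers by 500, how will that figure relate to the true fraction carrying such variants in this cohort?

Your figure should be very close to the true fraction, with at most a slight underestimate.

Sanger confirmation removes false positives, provided you count only pathogenic variants, so the question is how many carriers the melt could miss. Heterozygotes are what this method detects best. Denaturing and reannealing puts up to roughly half the product into mismatched heteroduplexes, which melt early and change the shape of the curve. That change survives temperature shifting, and a saturating dye with fragments below about 400 bp is well suited to showing it.

Could a neutral polymorphism in the same fragment cancel a mutation's effect? Two substitutions can have opposite effects on homoduplex stability, but to look normal the sample would also have to lose its heteroduplex signal. If the polymorphism is heterozygous, the heteroduplexes carry two mismatches, whether the variants are on the same chromosome or opposite ones, and the second mismatch destabilises them further. If it is homozygous, the mutation's mismatch is still there. A carrier's curve might resemble that of a common polymorphism, but you are sequencing everything that departs from wild type, so she would still be found.

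With duplicates guarding against the occasional poor reaction, I would report confirmed carriers divided by 500 as the cohort's prevalence of these coding substitutions and small indels.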